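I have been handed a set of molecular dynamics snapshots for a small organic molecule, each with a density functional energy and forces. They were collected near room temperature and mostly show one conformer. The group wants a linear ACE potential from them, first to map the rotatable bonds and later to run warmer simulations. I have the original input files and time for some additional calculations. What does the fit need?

These uses take me outside the data, so my main decision is the one-body energy. By habit I would subtract the average. But ACE's interactions go to zero for separated atoms, so I would be asserting that atomizing the molecule costs nothing. That can turn an unvisited rotational barrier into a dip without any bond breaking. Using true atomic energies forces a deep binding well, which is probably why the surface then tends to climb away from the data.

First, I will compute E0(Z) for a lone atom of each element in its ground spin state, reusing the original electronic structure settings.

Second, I will form E_bind = E_total − Σ N_Z E0(Z), with N_Z the count of each element. I should see several negative eV per atom. Centering these values or allowing an intercept would undo the work.

Third, I will freeze the one-body terms at E0(Z) and fit energies and forces jointly, passing raw totals if the code does its own subtraction.

Fourth, I will put an inner cutoff on the many-body basis to suppress short-range oscillations, and add a low-degree pair basis for repulsion.

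Fifth, I will minimize ‖Ψc − t‖² + λ‖Γc‖², with weighted design matrix Ψ, coefficients c and weighted targets t. The diagonal matrix Γ approximates each basis function's pth derivative by Σ(n^p + l^p) over its radial and angular indices.

Sixth, I will pick λ and p using validation errors plus reference torsions and stretches that extend past the training range. Validation alone would even favor centering. Somewhat worse forces are a fair price for removing false dips.

Finally, I will check new scans, run the model at the target temperature and recompute snapshots with DFT. The evidence for this reference choice is narrow, and its benefit for hot dynamics is inferred. I may still need warmer training frames, and quantitative dissociation energies would require training on fragments.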